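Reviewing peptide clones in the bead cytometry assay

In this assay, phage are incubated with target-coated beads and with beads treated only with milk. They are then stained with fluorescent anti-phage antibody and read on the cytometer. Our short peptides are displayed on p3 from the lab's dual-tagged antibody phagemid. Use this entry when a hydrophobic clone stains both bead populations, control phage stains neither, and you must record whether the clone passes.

1. Record the clone as unresolved. A hydrophobic peptide and a long tagged linker can jointly bind blocked surfaces, and unstained controls clear only the vector itself.
2. Reclone it as signal peptide, peptide, three alanines and p3, removing tags and amber codon by inverse PCR. This is the essential step, because further blocking or decoy beads would examine the same fusion.
3. Stain both bead types with serial dilutions of each construct and its peptide-free counterpart. Match virion concentrations so that a lower dose cannot pass for lower background.
4. Pass the clone if milk-bead fluorescence falls while target staining remains, and use the short construct thereafter. If background persists, investigate the bead material and blocker, because the peptide may bind them directly.
5. Extend the spacer only if target staining vanishes, since a recessed site may need more reach.
6. Confirm with synthetic peptide on the intended support. Evidence for shortening comes from one peptide in milk-blocked plates, so always run step 3 to establish that it holds on your beads.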